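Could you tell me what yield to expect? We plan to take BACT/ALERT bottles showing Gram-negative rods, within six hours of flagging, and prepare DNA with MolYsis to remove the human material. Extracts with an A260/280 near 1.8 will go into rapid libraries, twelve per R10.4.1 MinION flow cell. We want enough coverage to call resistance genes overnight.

Your forecast depends on what else comes through the preparation. Substances accompanying a target can disable the system that detects it, so enrichment may reduce signal. Enzymes that detect an algal sugar polymer can give nothing in concentrated culture medium, possibly because other polymers retained with it inhibit them.

Your vulnerable component is the pore. Depleted extracts can kill pores quickly, probably through contaminant carryover, even with an A260/280 of 1.8. You could get far fewer reads and overlook resistance genes that are present. Some laboratories do succeed, but the prize is small: flagged broth gives only about 30–40% human sequence, so perfect depletion adds roughly 1.6-fold.

I would drop MolYsis and put 1–1.5 mL of untreated broth straight into the BiOstic inhibitor-removal kit. Read A260/230 too, clean with 1.8× AMPure XP beads if it is below 2.2, and withhold extracts that stay impure. Use 200 ng per barcode, allow 15–20 hours for 25× coverage of Enterobacterales, and filter out human reads in software.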